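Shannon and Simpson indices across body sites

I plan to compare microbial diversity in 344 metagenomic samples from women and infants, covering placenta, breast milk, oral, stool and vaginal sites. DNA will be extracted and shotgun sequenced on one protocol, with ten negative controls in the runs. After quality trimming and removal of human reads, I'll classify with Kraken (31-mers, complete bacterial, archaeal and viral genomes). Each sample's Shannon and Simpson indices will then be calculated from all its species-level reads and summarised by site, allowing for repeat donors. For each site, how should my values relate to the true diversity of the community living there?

Shannon and Simpson indices come from ecological surveys in which the individuals counted actually live in the habitat. Applied to sequencing, they assume that a community exists and that its DNA greatly outweighs DNA from reagents and handling. Stool, oral and most vaginal samples meet that condition. Milk often barely does, and healthy placenta has no convincingly established resident community.

Contamination matters once it approaches the amount of real microbial DNA. It is negligible against roughly 10¹¹ cells per gram of stool, but can supply essentially all the bacterial reads from placenta. Because the indices use proportions, a trace mixture of reagent, skin and delivery organisms can score highly. Thirty equally represented contaminants give a Shannon index of 3.4, whereas a real vaginal community dominated by one Lactobacillus may score below 0.5. Sequencing ten blanks does not correct this when all species-level reads are retained.

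Classification adds a second error. Human reads that escape filtering have no correct match in this database, and some will be assigned to microbes, particularly affecting placenta and milk. In richer samples, false assignments add rare species while missing genomes hide or split real ones. These errors can shift absolute values, but are unlikely to erase large differences between sites.

Stool, oral and vaginal values should therefore roughly track true diversity, with adult stool and oral samples high, infant stool lower and most vaginal samples low. Milk is likely to be inflated, as is any meconium or other sparse newborn sample. Placenta will probably show substantial, entirely spurious diversity, possibly exceeding the vagina. Add the human genome to the database, measure bacterial load by qPCR, and screen taxa against blanks carried through extraction. Samples indistinguishable from blanks should be reported as having no detectable community, without a diversity index.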